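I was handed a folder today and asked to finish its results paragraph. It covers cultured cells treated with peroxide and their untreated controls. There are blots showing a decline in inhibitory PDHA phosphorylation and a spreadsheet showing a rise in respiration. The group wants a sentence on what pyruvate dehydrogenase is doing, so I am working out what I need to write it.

Peroxide can reversibly oxidize three DLAT cysteines, slowing the complex despite PDHA dephosphorylation. My best guess is therefore that activity went down. I cannot lean on the spreadsheet either, since glutamine could be feeding that respiration.

I need fresh mitochondria from both conditions, with phosphatase inhibitors present and no reductant to strip away the inhibition, and then an activity measurement corrected for protein. Results elsewhere are mixed, which makes checking our cells essential. For now I will write, "Inhibitory phosphorylation declined; activity was not assayed and may have fallen through DLAT oxidation."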